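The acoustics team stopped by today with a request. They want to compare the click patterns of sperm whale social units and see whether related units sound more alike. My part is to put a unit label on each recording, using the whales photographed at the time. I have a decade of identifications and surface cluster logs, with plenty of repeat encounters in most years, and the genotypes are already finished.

A wrong label would blend two repertoires and two sets of genotypes, so I need to know whether each unit was really one throughout. Connecting whales seen within two hours in at least two years gives me only a draft. Those connections build up permanently, and families that slowly came together could be thoroughly interlinked, with no weak bridge to warn me.

I'll therefore take each well-sampled year separately, blind to sounds and genes. Each pair gets a half-weight index, which is twice its days in a shared cluster over the sum of both whales' days identified. Eigenvector-based modularity above about 0.3 will point me to subsets, and I'll tally their days together and apart across the decade.

If separation gives way to lasting, near-constant company, they keep separate labels and a merger date, and recordings with both present get marked as mixed. If company just varies, they share a label with module tags. That distinction rests on little evidence, so I'll ask for the comparison pooled, split and without merging pairs. Poorly covered years stay marked as unresolved.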